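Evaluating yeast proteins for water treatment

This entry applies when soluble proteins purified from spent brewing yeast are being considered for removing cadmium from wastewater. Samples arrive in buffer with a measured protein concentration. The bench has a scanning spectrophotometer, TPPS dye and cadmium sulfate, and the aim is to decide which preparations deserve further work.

Include 0.1% SDS whenever you test proteins with Cd–TPPS.

1. Form the 432 nm complex, then add SDS. Otherwise, protein can bind released dye and red-shift it, concealing the 414 nm peak that signals cadmium removal.
2. Scan cadmium-free dye with protein and SDS. It must peak at 414 nm, because this detergent level is only a starting point.
3. Add about 0.05 mg/mL protein to the reagent. Absorbance moving from 432 to 414 nm indicates binding.
4. Repeat any detergent-free negatives with SDS, since they may be masked positives.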